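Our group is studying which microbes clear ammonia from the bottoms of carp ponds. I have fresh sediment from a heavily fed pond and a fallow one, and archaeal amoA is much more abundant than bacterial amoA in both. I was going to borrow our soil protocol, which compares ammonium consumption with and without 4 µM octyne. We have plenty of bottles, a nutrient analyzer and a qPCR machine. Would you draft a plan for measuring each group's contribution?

The most valuable change is to measure how well octyne works in each pond. It has a good record in soils, but sediment bacteria can stay substantially active even when you renew it. Your protocol would count their work as archaeal, and numerous archaea may actually contribute little.

First, prepare replicated ammonium-fed bottles with no inhibitor, octyne or acetylene, plus a set without ammonium. Use a range of octyne concentrations if you can.

Second, track both nutrients but calculate rates from nitrate, because nitrogen released by the mud hides some ammonium consumption.

Third, count both groups' amoA at the beginning and end in all treatments. This is the decisive step. If bacterial copies climb under octyne while nitrate builds up, treat inhibition as incomplete. Also see whether archaea grow equally well under acetylene, which would suggest they are living on something else.

Fourth, subtract as usual if inhibition is validated. If it is incomplete, model each pond separately, fitting its treatments simultaneously. Give each group these equations:

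r = f × vmax × B × C/(K + C)

dB/dt = Y × r − k × B

The symbols are oxidation rate r, active fraction f, maximum cellular rate vmax, cell density B, ammonium C, half-saturation K, yield Y and decay k. Convert genes to cells by dividing bacterial copies by three and archaeal copies by one. Hold f at one in uninhibited bottles and zero in acetylene. In octyne, fit it for bacteria and assume archaea are unaffected. Sum the rates to predict nitrate, adding ammonium release, assimilation or nitrification-independent archaeal growth if the data demand them.

Fifth, fit by Bayesian methods with literature priors, taking logarithms of nitrate and gene counts and upweighting the scarce observations. Integrate the uninhibited rates for the contributions. Trust them only where nitrate and genes both fit, and check which posteriors simply repeat their priors.

Support for sediment escape is still limited and indirect, and the growth test assumes these bacteria need ammonia oxidation to multiply. Standard primers also miss comammox, so test for them or acknowledge them in the bacterial share. If inhibition remains uncertain, call your result octyne-resistant nitrification and explain that bacteria may contribute.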